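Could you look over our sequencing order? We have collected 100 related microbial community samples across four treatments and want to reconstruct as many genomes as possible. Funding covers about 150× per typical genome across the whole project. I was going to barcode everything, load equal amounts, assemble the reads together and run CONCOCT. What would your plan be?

I would change either the number of libraries or the binner. Your order gives each sample 1.5×. CONCOCT adds pseudocounts, takes logarithms and fits Gaussian clusters, an approximation that fails as coverage approaches zero. Short contigs and scarce genomes suffer most.

1. Decide whether you need every sample, for instance to catch transient organisms.
2. If you don't, keep CONCOCT and choose four samples per treatment, giving 16 at about 9×. Treat that as a starting point. Assemble jointly, but retain 16 separate coverage values for each contig.
3. If you do, count the reads per sample on every contig above 1 kb, and fit a multinomial mixture with MetaGen. It models sparse counts directly, so more samples become an advantage. Genomes that rise and fall in proportion will remain hard to separate.
4. Test your choice before ordering, because experience differs between laboratories and newer binners may suffer less. Simulate a similar community at 150× total, split it 5, 10, 20, 40 and 100 ways, and score the bins against the known genomes.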